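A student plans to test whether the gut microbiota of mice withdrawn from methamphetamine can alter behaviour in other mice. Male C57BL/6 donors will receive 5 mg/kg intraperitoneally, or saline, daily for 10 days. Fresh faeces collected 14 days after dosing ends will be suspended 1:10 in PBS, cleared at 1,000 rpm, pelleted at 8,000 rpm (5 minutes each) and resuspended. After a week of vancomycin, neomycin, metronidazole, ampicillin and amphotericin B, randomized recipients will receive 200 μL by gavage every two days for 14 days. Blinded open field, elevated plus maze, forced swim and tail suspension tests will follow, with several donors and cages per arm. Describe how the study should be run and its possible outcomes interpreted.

The study can be run as planned. A consistent behavioural difference between the recipient groups would indicate that the faecal microbial fraction from withdrawn mice is sufficient to alter behaviour in antibiotic-treated animals.

Keep each donor's material separate, assign it to its own recipient cages, and account for donor and cage in the analysis, since cage mates share microbes. Prepare suspensions quickly to protect anaerobes, and leave about two days between the last antibiotics and the first gavage. Sequence donor faeces, and recipient faeces before and after transfer, to establish that the communities differed and engrafted. Run the open field and plus maze first, then tail suspension and forced swim, with rest days between.

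Could methamphetamine itself travel with the transplant? An active dose would have to remain in the faeces two weeks after the last injection. Its half-life in mice is roughly an hour, and it leaves mainly in urine, so hundreds of half-lives will have passed. Pelleting the bacteria then discards most soluble material. Drug carryover therefore cannot plausibly explain a behavioural effect.

Less time in the centre of the field and the open arms of the maze would suggest anxiety-like behaviour. Greater immobility in the swim and suspension tests would suggest more passive coping, often called depression-like behaviour. Both readings are strongest when distance travelled in the open field is unchanged, because a generally inactive mouse can produce similar scores.

If behaviour is similar despite engraftment of distinct communities, the microbiota were not sufficient to produce a detectable effect under these conditions. If engraftment fails, the hypothesis remains untested. If the difference repeats across donors and cages, the student can attribute it to the transferred microbiota and begin asking which organisms are responsible.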